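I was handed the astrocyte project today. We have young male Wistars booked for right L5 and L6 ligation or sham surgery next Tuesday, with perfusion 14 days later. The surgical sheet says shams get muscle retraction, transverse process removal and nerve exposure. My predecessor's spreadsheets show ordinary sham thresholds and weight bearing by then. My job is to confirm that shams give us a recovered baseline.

The bone removal catches my eye. At two weeks, that side's paw could still be hyperalgesic despite normal thresholds and stance. Labs disagree about this, so I'll check ours.

I need naive rats tested alongside, starting before Tuesday. I'll grade reactions from 0 (none) to 4 (licking or biting), continuing well past threshold to 100 g. For both sessions, I'll integrate max(mean score − 1.2, 0) from each paw's preoperative threshold upward, then compare the change in area between shams and naives. I'll write "recovered" only if the confidence interval excludes a meaningful excess.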